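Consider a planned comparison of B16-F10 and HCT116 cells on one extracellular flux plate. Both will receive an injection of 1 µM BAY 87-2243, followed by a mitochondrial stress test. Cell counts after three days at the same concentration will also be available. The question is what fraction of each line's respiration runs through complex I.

A quick reading would say that B16-F10 respires substantially without complex I, when the enzyme has simply not been shut off. The correct procedure follows from what the instrument records.

Measured oxygen consumption is the sum of respiration through complex I, respiration through other entry points, and nonmitochondrial consumption. Rotenone with antimycin A leaves only the last term. Therefore:

Fraction removed = (rate before drug − rate after drug) / (rate before drug − final background).

This equals the complex I fraction only if inhibition is complete and specific.

Completeness depends on the line and drug together. About 1 µM BAY 87-2243 blocks HCT116 acutely, whereas B16-F10 takes about 20 µM. For EVP 4593, the figures are about 100 and 200 nM. These estimates come from few replicates, so titrate on either side of them in each line.

Resting cells use only part of their respiratory capacity, so the demanding test is at maximum. Measure basal consumption and then add inhibitor, oligomycin, separately titrated FCCP, and rotenone with antimycin A, keeping DMSO matched at 0.1% or below. Choose the lowest dose for which the FCCP rate minus background is effectively zero. The cell counts cannot substitute, because 1 µM slows both lines similarly over three days. Whether the respiratory gap lasts that long is unknown.

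Specificity implies that cells lacking the target should be unaffected. Treat parental cells and isogenic NDUFS3 knockouts for 72 hours in high-glucose medium with pyruvate and uridine, comparing each with its vehicle control. Only parental growth should fall. In B16-F10, 20 µM BAY 87-2243 passes, while equally concentrated EVP 4593 fails. Off-target effects that leave growth alone escape this test.

Finally, succinate enters beyond complex I, so permeabilized cells should keep making ATP from it while largely losing synthesis from pyruvate/malate.

Calculate each line's fraction at its own validated dose.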